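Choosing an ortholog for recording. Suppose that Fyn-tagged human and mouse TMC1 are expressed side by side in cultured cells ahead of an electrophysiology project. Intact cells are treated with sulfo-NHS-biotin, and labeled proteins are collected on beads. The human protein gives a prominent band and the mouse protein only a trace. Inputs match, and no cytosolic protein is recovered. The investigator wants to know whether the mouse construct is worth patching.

The faint band belongs to mouse TMC1, which labels poorly even after reaching the plasma membrane. Inaccessible extracellular lysines are the likely, but untested, explanation. Labeling must be validated for each exact construct, so the human lane offers no assurance.

Instead, image mCherry fusions with EGFP-CAAX by confocal microscopy, including an ER-retained control. Score each cell by dividing marker intensity in pixels above threshold in both channels by total above-threshold marker intensity. Then blot purified plasma membranes. If both measurements clearly exceed the retained control, proceed to recording.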